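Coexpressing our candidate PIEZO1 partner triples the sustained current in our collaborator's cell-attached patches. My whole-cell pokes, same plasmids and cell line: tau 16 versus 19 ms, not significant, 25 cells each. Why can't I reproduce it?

My best bet is the stimulus. Suction holds a sealed patch under tension, whereas a poked cell relaxes around the probe, so channels probably close as the force fades (deactivation). Tau can then look normal even when inactivation is strongly impaired, and more cells won't remove that bias. This may not hold in every setup, so check it with the split transfection below.

You are also measuring different things. Tau describes how quickly the decaying component falls, whereas sustained current is what remains afterwards, so a plateau could rise from 5% to 15% of peak with little change in tau. Reanalyse both datasets identically. Measure current over the last 10 to 20 ms of the step as a fraction of peak, at the same time after onset, and compare charge divided by peak. Fit with a free offset, adding a second exponential if needed. Check that their threefold effect survives normalisation, since more channels would also give more sustained current. If your steps are short, repeat with 500 ms steps. Match the voltage too, because depolarisation slows PIEZO1 inactivation, and their patch potential depends on the resting potential unless they zero it with a high potassium bath.

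Whole-cell dialysis may also wash out a soluble partner or cofactor. Compare your earliest and latest sweeps, then try perforated patch, which preserves most cytosolic proteins.

Expression is the other possibility, as the same plasmids don't guarantee the same protein levels. Copy their DNA ratio and recording time, and put the fluorescent marker on the partner plasmid.

The most decisive experiment is to split one transfection and record both ways, blinded and with matched vector controls, at their rig if necessary. Include MDFIC, which strongly slows PIEZO1 inactivation, as a positive control, though pokes that detect it could still miss your candidate. If your candidate works only in patches, confirm reduced inactivation by comparing a −60 mmHg test pulse with and without 500 ms at −20 mmHg immediately beforehand. The partner should preserve more of the peak. Name the stimulus in your conclusion, since poke and stretch may gate the channel differently. If it fails in patches too, compare cell stocks and check their recordings for leak and for loss of inactivation with repeated pulses, which is common in patches.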